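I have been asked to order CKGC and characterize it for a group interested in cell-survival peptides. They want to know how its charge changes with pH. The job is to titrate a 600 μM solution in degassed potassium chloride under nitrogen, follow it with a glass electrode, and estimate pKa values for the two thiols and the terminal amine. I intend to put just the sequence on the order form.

Ordering that way usually gives free ends, which would worry me in a rescue experiment. Uncapped CKGC reportedly injures cells badly, whereas the acetylated, amidated peptide, pretreated with dithiothreitol, protects a T-cell line from Fas-triggered death. For such work I would specify caps, verify the certificate and test any uncapped stock alone first.

My sample, though, meets only salt solution, titrant and an electrode, and the terminal amine is one of the groups I must measure. Acetylation would abolish that titration step. I will order by sequence and titrate as planned.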